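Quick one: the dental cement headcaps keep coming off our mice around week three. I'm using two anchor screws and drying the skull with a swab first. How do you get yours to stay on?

Use an adhesive cement such as C&B Metabond or Super-Bond as the first layer. Ordinary acrylic barely bonds to bone, and failure at three weeks usually means tissue has grown underneath and the screws have loosened.

1. Scrape off all the periosteum over the whole footprint. Clean briefly with 3% hydrogen peroxide, rinse with saline and stop any bleeding.
2. Crosshatch the bone lightly with a scalpel and dry it with air until matte, since a swab leaves a film.
3. Seal the skin edges with Vetbond so that fluid can't creep in.
4. Put the screws in separate skull plates, in slightly undersized holes, about one and a half turns deep. Drill slowly, because overheated bone resorbs over the following weeks.
5. Apply the kit's etchant for about 30 seconds, rinse and dry again. Mix the cement in a chilled dish, cover the bone and screws, and let it set for ten minutes before adding acrylic.

Keep the cap low, and remove any wire hoppers it could catch on. If you can't get Metabond, light-cured OptiBond with flowable composite also holds well.

Check the underside of the next failed cap. Soft tissue points to skull preparation, pus or soft bone to infection, and attached healthy bone to snagging.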